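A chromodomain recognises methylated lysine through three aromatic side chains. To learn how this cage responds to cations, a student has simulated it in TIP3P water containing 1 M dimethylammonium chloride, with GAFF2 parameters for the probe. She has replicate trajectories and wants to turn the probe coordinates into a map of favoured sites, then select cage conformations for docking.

Begin with how the counts arise. Probes dispersed at bulk number density ρ contribute an average of ρv counts per frame to a voxel of volume v. Over F frames, the expected count is Fρv. An observed count N therefore gives an enrichment E = N/(Fρv), and Boltzmann inversion gives ΔG = −RT ln E.

This reasoning takes ρ to represent freely available probes. Aromatic probes near 1 M can violate that assumption by π-stacking, even when charged. That is when one adds mutually repulsive dummy atoms at their ring centres.

Dimethylammonium, however, is a small aliphatic ion. It has no ring to stack, and the aromatic residues of the protein do not change that. The ordinary calculation applies with the force field as it stands.

The student should discard the initial mixing period, align the frames on the protein and count probe nitrogen positions on a grid. She can measure ρ far from the surface, expecting about 0.0006 per Å³, and calculate E. Clustering on cage side-chain RMSD then supplies docking candidates, including any rare open states.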